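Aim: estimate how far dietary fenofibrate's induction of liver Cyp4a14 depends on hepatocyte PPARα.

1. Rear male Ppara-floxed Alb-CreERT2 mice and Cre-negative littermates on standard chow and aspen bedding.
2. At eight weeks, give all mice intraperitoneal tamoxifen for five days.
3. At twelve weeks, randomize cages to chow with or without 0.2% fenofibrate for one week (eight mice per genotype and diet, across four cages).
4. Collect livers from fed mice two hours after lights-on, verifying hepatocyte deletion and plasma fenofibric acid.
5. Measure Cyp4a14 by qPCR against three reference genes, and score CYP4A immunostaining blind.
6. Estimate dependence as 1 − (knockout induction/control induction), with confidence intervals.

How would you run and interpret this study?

Tamoxifen can disturb liver lipid metabolism, but every mouse receives it and more than three weeks pass before fenofibrate begins. That also allows existing PPARα protein to decay. Hepatocytes turn over slowly, so substantial repopulation by undeleted cells is unlikely, and deletion is verified at collection.

Background induction is similarly well controlled. Fasting activates PPARα, and Cyp4a14 varies with sex and time of day, but these are fed males sampled at a fixed hour. Aspen avoids the enzyme induction associated with softwood bedding. Plasma fenofibric acid will reveal unequal exposure. CYP4A antibodies may recognize related isoforms, including the male-predominant CYP4A12, but staining only supports the gene-specific qPCR.

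The remaining issue is what induction means in the final formula. Basal Cyp4a14 is low in males and itself depends on PPARα, so untreated knockouts may lie near the detection limit. As a purely hypothetical example, controls might rise from 1 to 100 units, while knockouts retaining 5% undeleted hepatocytes rise from 0.05 to 5. Both show hundredfold induction, giving zero apparent dependence, although the entire response comes from cells containing PPARα. Using absolute increases instead gives 1 − (4.95/99), or 95% dependence, which correctly describes how much of the response was lost.

That example also shows why a small residual response need not indicate another pathway. Scattered, strongly stained hepatocytes in treated knockouts would point towards cells that escaped deletion.

The study should run as planned, with one precaution: define induction as the treated-minus-untreated difference in normalized expression on a common linear scale, rather than as fold change within each genotype. The design is very likely sound, and the main risk is understating dependence through a tiny knockout baseline. The result should be read as the share of the response requiring hepatocyte PPARα in males at this dose, probably slightly underestimated if deletion is incomplete.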